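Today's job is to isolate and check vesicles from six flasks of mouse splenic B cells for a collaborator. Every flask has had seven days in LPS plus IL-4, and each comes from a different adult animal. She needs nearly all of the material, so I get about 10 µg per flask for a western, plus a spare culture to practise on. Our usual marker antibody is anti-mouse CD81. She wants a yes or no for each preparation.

Is there any reason to change antibodies? CD81 can mislead when B cells have spent their week in IL-4 alone. Vesicles from those cultures show CD9 dependably but often give no clear CD81 or CD63, so good material gets rejected. These flasks all received LPS, however, and with LPS present I expect strong CD81. There is no IL-4-only group to compare against either. I will use CD81 as usual.

1. I will remove cells and debris with successive spins at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes. The final supernatant gets 70 minutes at 118,000 × g to bring down the vesicles.

2. Complete medium that has never held cells will go through the same spins, so I can see any background from serum.

3. I will try the antibody on the spare culture's pellet. What is known about these markers is qualitative and fairly limited, and this routine check confirms that our antibody works at my intended load.

4. Each preparation gets a lane with about 10 µg in non-reducing SDS buffer, next to the medium control and B-cell lysate. Ponceau will tell me whether loading and transfer were even.

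5. I will cut the membrane at roughly 50 kDa. The low piece goes into anti-CD81, where I expect a band in the low-to-mid twenties. The high piece goes into anti-calnexin, to look for debris at about 90 kDa.

6. A yes requires distinct CD81 over the medium background and undetectable calnexin, with a calnexin band in the lysate to prove that probe worked.

7. If a lane lacks CD81, I will check the antibody against a known positive. If that works and the lane was properly loaded, the preparation gets a no.

I have nothing new to order, so I can book the ultracentrifuge.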